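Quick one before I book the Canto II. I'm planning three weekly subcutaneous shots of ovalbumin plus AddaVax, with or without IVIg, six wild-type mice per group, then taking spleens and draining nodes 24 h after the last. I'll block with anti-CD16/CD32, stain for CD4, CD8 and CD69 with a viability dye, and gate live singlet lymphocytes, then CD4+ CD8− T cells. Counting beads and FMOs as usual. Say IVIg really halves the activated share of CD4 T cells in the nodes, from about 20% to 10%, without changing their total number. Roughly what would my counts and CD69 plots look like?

Since your panel has no CD3, the main thing to size up is what else could enter the CD4+ CD8− gate. Some mouse dendritic cells express CD4, but they are scarce beside node CD4 T cells, and your lymphocyte and singlet gates will remove many of them. I would roughly expect contamination of a percent or two. To turn 20% into 10% by dilution, CD69-negative contaminants would have to make up half the gate, so they won't create or conceal your effect.

IVIg could also change other populations, for example by expanding B cells. That would lower CD4 cells as a percentage of lymphocytes, but it wouldn't alter their bead-derived total or the CD69-positive share within their gate.

You should therefore see similar absolute CD4 counts in both groups, with about half as many CD69-positive cells after IVIg. For every million CD4 T cells recovered, that means roughly 200,000 positives in controls and 100,000 with IVIg, while negatives rise from 800,000 to 900,000. The CD4 cluster should sit in the same place on the CD4 versus CD8 plot. On the CD69 histogram, expect a large negative peak with a positive shoulder or tail, whose area beyond the FMO threshold falls from about 20% to 10%. The remaining positives needn't be dimmer, and the overall median may barely move. The spleen needn't show the same change, since the injection drains mainly to the nodes. Your panel is adequate for this, so go ahead and book.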